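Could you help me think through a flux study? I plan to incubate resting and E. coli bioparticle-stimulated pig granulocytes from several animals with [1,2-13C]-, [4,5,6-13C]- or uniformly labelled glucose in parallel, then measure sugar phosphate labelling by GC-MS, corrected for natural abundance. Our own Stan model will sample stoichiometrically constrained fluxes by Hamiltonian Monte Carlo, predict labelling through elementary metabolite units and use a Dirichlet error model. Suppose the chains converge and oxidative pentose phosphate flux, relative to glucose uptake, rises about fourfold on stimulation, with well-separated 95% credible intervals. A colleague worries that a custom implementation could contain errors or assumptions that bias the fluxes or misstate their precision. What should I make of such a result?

Convergence shows that the sampler explored your model, so your colleague is right that it cannot vouch for the atom mappings or error assumptions. To manufacture a fourfold rise, though, an error would have to treat the two conditions very differently while still fitting three complementary tracers. A serious mapping error would usually leave conspicuous residuals. An overconfident Dirichlet model could narrow the intervals, but would scarcely move the estimates that far.

Following the carbon, C1 leaves as CO2, and the remaining pentose can return to hexose phosphate and be oxidized again. Your sugar phosphate measurements constrain that recycling, provided the network permits it. Unlabelled glycogen can also enter, but uniformly labelled glucose exposes that dilution, so it can be fitted. Either could adjust the magnitude, but neither is likely to invent the rise. The direction is also expected, since phagocytosis activates NADPH oxidase, which this pathway supplies.

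I would accept the result as a real, roughly fourfold increase in oxidative pentose phosphate flux relative to glucose uptake. Posterior predictive checks and recovery of known fluxes from independently simulated data are sensible ways to document the code and calibrate the intervals, but custom implementation alone is no reason to doubt the finding.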